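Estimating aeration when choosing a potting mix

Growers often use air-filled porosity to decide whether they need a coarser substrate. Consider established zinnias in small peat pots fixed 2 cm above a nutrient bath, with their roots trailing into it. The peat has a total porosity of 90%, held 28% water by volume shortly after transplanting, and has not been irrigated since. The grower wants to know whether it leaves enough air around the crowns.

Air-filled porosity is total porosity minus current water content. Subtracting the early reading gives a comfortable 62%, but assumes that the peat stayed dry after roots reached the bath. Where three or more wet roots adhere along their length, they can act as a wick and raise water content beyond 70%. Air then occupies less than 20% of the pot.

Aeration must therefore be calculated according to root connection. Measure the gap and pot height, and examine the plants where they hang, as removal can make loose roots clump. Tally those with continuous wet bundles, those with separate roots, and those not reaching the liquid. Oven-dry samples from each category, take percent water as 100 × grams lost / pot volume in cubic centimetres, and subtract this from 90.

Judge the mix by the air remaining in the wettest category and by how common that category is. Compare plant weights too, remembering that compaction may also affect growth. The 70% figure is only a provisional guide from another crop, so measure before changing substrates.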